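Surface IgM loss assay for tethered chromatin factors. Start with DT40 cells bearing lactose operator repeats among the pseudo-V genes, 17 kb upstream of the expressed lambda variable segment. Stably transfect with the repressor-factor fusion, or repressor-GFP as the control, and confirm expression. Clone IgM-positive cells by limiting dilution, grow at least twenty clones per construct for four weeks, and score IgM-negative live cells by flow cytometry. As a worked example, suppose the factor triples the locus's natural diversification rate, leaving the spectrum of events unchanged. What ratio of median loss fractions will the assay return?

Each founder begins IgM-positive and divides roughly twice a day, giving some fifty to sixty generations in four weeks. Its descendants occasionally undergo gene conversion or point mutation. Most conversions leave a working receptor, and only a minority of events abolish it. Because the spectrum is unchanged, that minority is the same in both arms, so tripling diversification triples the production of negative cells. Their remaining receptor is lost through turnover and division within a few days at most, a short lag shared by both arms.

A cell that turns negative might not stay that way until it is scored, since a later conversion can repair the lesion, and the factor speeds repair too. To flatten the ratio substantially, a large share of negative cells would have to revert within the roughly two weeks that the average lineage spends negative. Natural reversion over such a period is more likely to be a few percent, so even tripling it has little effect. Negative cells may also grow somewhat more slowly, but the same handicap in both arms reduces both fractions proportionally. With losses of at most a few percent, the supply of positive cells never becomes limiting.

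At harvest, a damaged or poorly stained cell could be scored negative despite having an intact gene. This matters because the natural signal is small. As a rough illustration, true losses of 0.5% and 1.5% with a 0.1% background give a ratio of 2.7. Background would have to equal the control signal to pull the ratio down to 2, which live-cell gating and a gate well below the positive peak should normally prevent.

The assay should therefore return a ratio of about 3, perhaps slightly less, with sampling scatter of roughly 2 to 4. The absolute fractions greatly understate total diversification, but their ratio preserves the fold change.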